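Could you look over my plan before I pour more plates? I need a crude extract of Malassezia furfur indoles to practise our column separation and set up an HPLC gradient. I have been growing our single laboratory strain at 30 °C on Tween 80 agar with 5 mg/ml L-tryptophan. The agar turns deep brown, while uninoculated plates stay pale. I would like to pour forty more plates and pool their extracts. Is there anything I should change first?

Go ahead with the same plates. Tween 80 agar causes trouble when isolates are ranked at tryptophan doses up to 0.5 mg/ml, where a capable producer can look weak. That job calls for peptone-free mDixon or a glucose, salts and lipid medium containing sulfate, with pale isolates retested on the other base.

You are preparing material from one strain that already browns strongly at 5 mg/ml, and the agar serves that purpose well. Incubate as before, extract and pool the plates, and process an uninoculated plate alongside them to identify peaks from the medium.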